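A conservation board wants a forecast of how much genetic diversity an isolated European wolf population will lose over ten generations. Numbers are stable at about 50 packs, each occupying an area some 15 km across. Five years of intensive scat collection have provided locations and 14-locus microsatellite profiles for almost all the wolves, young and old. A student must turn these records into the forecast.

**1. How do so many relatives end up in these data?**

Collectors visit territories where parents live with undispersed young, so they sample whole families. They also pick up relatives that have settled and bred nearby.

**2. How should the student obtain the effective size, Ne, for the forecast?**

She should set a first-degree relatedness threshold by simulation, remove one member of each such pair within 10-15 km, and run COLONY's full-likelihood sibship analysis. Removing kin out to 25 km sounds as though it would raise Ne, but can lower it by around two fifths. Support for that effect is narrow, so she should try shorter and longer distances, record the sample sizes, and check which estimates approach the pack count, a rough demographic benchmark.

**3. How much could the distance alter the forecast?**

The fraction of heterozygosity lost after t generations is 1 − (1 − 1/(2Ne))^t. With Ne = 50, ten generations cost about 10%. If excessive thinning gave Ne = 30, she would predict about 15%, overstating the loss by half.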